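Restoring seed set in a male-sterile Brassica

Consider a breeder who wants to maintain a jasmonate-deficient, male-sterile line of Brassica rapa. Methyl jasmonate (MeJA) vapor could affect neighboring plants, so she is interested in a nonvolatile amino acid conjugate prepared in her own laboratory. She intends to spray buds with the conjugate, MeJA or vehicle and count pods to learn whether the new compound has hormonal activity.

The design needs a fourth treatment, jasmonoyl-isoleucine (JA-Ile), which is both the active hormone and a conjugate. Pods on MeJA plants demonstrate that the line can be rescued. They do not demonstrate that an active conjugate would rescue it.

The distinction matters in the jasmonate-deficient Arabidopsis mutant aos. There, MeJA sprays reliably restore fertility, whereas sprays of homemade JA-Ile yield essentially no pods. One possible explanation is that polar, nonvolatile compounds miss the anthers inside closed buds during their responsive period. The problem is known in Arabidopsis, and the breeder should use the following steps to see whether it affects her Brassica.

1. Include JA-Ile in the first experiment. Give it by the candidate's route, in the same vehicle, at the same dose and on the same days. This matching matters most, because a control delivered differently tests a different assay.

2. Retain the vehicle and MeJA groups, and house the MeJA plants separately to contain the vapor. For reference, aos responds to 440 µM MeJA in 0.1% Tween-20, sprayed daily for two weeks.

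3. Compare pod formation under JA-Ile and MeJA before considering the candidate. If MeJA alone rescues, the candidate's failure cannot be interpreted.

4. Do not substitute chemical analysis for this comparison. Conjugate-sprayed aos flowers hold the compound and its metabolites while remaining essentially sterile. An extract reveals neither which cells were reached nor when.

5. If JA-Ile fails, do not rely on a stronger spray or a dip. No remedy is established, but a starting point is to apply JA-Ile of verified potency inside the buds of a few plants and see whether pods follow.

The wording of the report then depends on the control. Where JA-Ile rescues reproducibly and the candidate does not, describe the candidate as less effective under those conditions. Where JA-Ile does not, describe the negative as inconclusive.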